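Two touching circles, read as one object, score twice as high as a single circle on a common index of mitochondrial elongation. When mitochondria start as dots, fragmentation can raise this index, probably through budding or constriction, and be reported as fusion.

Pollen counters can be fooled too. Small stained blobs, probably cytoplasm expelled from grains, pass as extra viable pollen and inflate the viability of some genotypes. The common weakness is that an outline doesn't reveal what produced it.

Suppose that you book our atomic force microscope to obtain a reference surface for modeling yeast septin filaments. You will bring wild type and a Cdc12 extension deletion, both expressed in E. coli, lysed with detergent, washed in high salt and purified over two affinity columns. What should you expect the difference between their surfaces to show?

Our probe also records only outlines. You may see clusters about every 32 nm that the mutant lacks. Like the mitochondrial score, this has two readings, and like the pollen blobs, the clusters may be extra material. They are probably bacterial lipid that has survived purification, so fitting protein into them could enlarge or misplace the domain.

The mutant would lose both the extension and anything bound to it, so please test both constructs for lipid before modeling. A size filter won't establish composition. Submit chloroform and methanol extracts, with a buffer blank and a lipid-spiked control, for mass spectrometry of phospholipids and detergent. Model the clusters as protein only if sensitive assays are negative and their volumes are fixed and domain-sized.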